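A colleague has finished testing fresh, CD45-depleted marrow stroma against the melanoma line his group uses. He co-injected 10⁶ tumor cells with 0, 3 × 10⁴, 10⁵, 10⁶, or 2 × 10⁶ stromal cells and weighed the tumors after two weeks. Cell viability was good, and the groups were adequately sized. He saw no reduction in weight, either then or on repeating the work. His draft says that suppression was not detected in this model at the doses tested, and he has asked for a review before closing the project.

The group given 10⁵ stromal cells is what matters most in this review, because it puts one stromal cell alongside every ten tumor cells.

A negative co-injection result deserves suspicion when it rests entirely on generous stromal doses. Fresh marrow stroma can curb growth clearly at a tenth of the tumor cell number, barely at an equal number, and not at all at twice the number. Had he used only his top two doses, the right request would have been another experiment at 10⁵. That pattern is not consistent from one laboratory to another, so anyone using a new model should check it by running low and high doses together.

He has done so, and he also went below one per ten while keeping the tumor inoculum fixed. Too much stroma therefore does not account for his finding, and the ordinary reading stands. He should report the doses, weights, and confidence intervals, retain his carefully limited conclusion, and close the project as intended.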